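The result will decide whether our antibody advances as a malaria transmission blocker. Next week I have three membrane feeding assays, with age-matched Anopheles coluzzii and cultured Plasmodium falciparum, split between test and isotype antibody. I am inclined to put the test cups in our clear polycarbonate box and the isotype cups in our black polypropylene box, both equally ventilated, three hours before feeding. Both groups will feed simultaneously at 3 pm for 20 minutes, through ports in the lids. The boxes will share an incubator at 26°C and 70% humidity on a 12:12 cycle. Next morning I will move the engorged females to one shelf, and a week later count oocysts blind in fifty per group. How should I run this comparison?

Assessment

Both boxes share an incubator, but do the mosquitoes share an environment? Assuming 3 pm falls in the light phase, the test females stay lit while the isotype females go dark at noon and remain so until the next morning. Anopheles coluzzii bites at night, and light suppresses its feeding. Three hours of darkness could leave the controls readier to feed, and the two groups then begin digestion under different lighting.

Does keeping only engorged females fix that? It removes the unfed ones, but it may select different subsets from each group, and visibly engorged females still vary in meal size. A smaller meal contains fewer gametocytes and can yield fewer oocysts. Light also influences the rhythms of digestion and immunity, during the very hours when parasites fertilize and develop into ookinetes. Moving everyone to one shelf the next morning comes too late to undo this. If the lit females take smaller meals, an inactive antibody could appear to block transmission, although the physiological effects could push either way.

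What about the plastics themselves? The insects sit in cups inside ventilated boxes for less than a day, so chemical exposure seems negligible. Could the black box run warmer? Incubator lamps are weak and the air is temperature controlled, so I expect little difference. Would three assays and blind counts protect me? They reduce chance error and observer bias, but the box would track the antibody every time, so the same bias would simply be repeated.

I would change the housing before running this. I am sure the present layout confounds antibody with light, though unsure how far that would shift oocyst counts. I would put both test and isotype cups in the black box, with positions interspersed, so that all females get the same darkness before and after feeding. If they will not fit, each box should hold equal numbers of cups from both groups. The remaining schedule can stay as it is.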